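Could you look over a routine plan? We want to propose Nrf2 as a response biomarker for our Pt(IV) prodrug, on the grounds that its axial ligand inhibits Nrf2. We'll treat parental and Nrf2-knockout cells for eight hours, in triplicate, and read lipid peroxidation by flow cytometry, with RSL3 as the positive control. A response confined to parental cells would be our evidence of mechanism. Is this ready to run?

You are deleting a gene that influences the cell's reductants in order to test a drug that has to be reduced. A deletion like that can interfere with making the active drug as well as take away its target, and the two give the same blank readout.

In your cells, losing Nrf2 may cut cystine import through SLC7A11 and slow the release of both platinum and inhibitor. You could then credit the inhibitor with an effect of platinum, and build your biomarker argument on the wrong mechanism. Labs have had mixed results here, so it needs testing with your compound.

As written, the plan can show only that the response is absent in the knockout. RSL3 excludes an assay ceiling, but says nothing about activation. A high knockout baseline is compatible with slow activation too. Adding a glutathione assay won't close the gap, because at least one Pt(IV) compound is reduced in cells mainly by protein cysteines.

Before running it, add dose-matched arms for free cisplatin, which bypasses reduction, the free ligand, and the two together. Seed extra dishes of each genotype for total platinum and DNA-bound platinum. The total reports uptake, and bound divided by total reports release. Claim Nrf2 dependence only if both are comparable between lines.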